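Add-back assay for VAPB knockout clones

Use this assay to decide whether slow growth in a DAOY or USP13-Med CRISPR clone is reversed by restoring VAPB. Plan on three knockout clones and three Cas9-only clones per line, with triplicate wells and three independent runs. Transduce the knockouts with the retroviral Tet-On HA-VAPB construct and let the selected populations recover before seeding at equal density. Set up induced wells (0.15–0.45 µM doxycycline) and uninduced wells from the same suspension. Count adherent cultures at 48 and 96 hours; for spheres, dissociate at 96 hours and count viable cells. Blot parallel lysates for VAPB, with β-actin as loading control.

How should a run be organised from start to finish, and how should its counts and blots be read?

Let's start with what could blur the comparison. Doxycycline can slow growth by inhibiting mitochondrial translation, but our dose is only roughly 0.1–0.2 µg/ml, so a large effect over four days is unlikely. Giving the Cas9-only clones the same doses will show any. Promoter leak could also rescue the uninduced wells, but our blot should reveal appreciable leak.

So we transduce, select and allow recovery, then choose the dose giving near-endogenous VAPB. We split each suspension into triplicate induced and uninduced wells at equal density, alongside Cas9-only controls and lysate wells, and refresh doxycycline at 48 hours. We count subconfluent adherent cultures at 48 and 96 hours, count viable dissociated sphere cells at 96 hours, and collect matching lysates. We do this three times.

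We read the blots first. Relative to actin, VAPB should be absent or faint without induction and near control levels with it. We then compare each clone with its own uninduced wells. If induction consistently moves knockout growth towards Cas9-only growth without boosting the controls, we have rescue, full or partial. If VAPB returns but growth stays slow, the defect has not been reversed within 96 hours, and may be clonal. If VAPB does not return, the counts cannot test rescue.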